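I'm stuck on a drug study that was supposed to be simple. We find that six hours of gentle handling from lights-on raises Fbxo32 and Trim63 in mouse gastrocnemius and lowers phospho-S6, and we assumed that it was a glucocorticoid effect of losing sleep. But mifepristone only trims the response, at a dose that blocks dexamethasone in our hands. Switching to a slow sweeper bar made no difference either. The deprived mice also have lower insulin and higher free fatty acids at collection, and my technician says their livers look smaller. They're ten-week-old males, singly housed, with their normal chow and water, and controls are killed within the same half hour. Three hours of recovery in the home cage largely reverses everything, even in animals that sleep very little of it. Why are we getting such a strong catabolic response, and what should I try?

My best bet is that your deprived mice are effectively fasting. Staying awake costs energy, and if they don't eat extra to cover it, they can lose weight even while eating as much as controls. Low insulin, high free fatty acids and smaller livers, probably from glycogen loss, all fit. Falling insulin reduces Akt and mTORC1 signalling, which lowers phospho-S6 and frees FoxO to induce Fbxo32 and Trim63. That would explain why mifepristone only trims the response, and why three hours at home reverses it without much sleep: they're probably eating.

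Feeding during deprivation varies between labs, so check yours. Weigh food, including crumbs, and mice across deprivation and recovery, comparing each mouse with its own weight at the same time on two baseline days. At collection, weigh stomach contents and liver, and measure glucose and beta-hydroxybutyrate. If you have frozen tissue, liver glycogen and muscle phospho-Akt and phospho-FoxO will give you a lead now.

Then run deprived and undisturbed mice, each with and without food from lights-on, at six to eight per group. Pilot the fast to match the weight lost during deprivation, and record sleep, since hunger can keep mice awake. If fasted sleepers reproduce the response and deprivation adds little, it's probably metabolic. Add recovery groups with and without food, since reversal should need the food. Keep collection times interleaved, because phospho-S6 is very sensitive to the last meal.

If weight falls, pair-feeding alone won't remove the deficit. Try palatable or supplemental food during deprivation, with diet-matched sleeping controls, and verify that it prevents the loss. Singly housed mice kept out of their nests also lose a lot of heat at room temperature, so repeat at about 30°C. After that I'd consider sympathetic drive, which can suppress insulin and raise lipolysis with either deprivation method. Only a response that survives matched energy balance and warmth would make me credit sleep loss itself.

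For the drug study, I'd use whichever regimen keeps weight steady, with liquid meals by gavage, after habituation, if they won't eat enough. Equal meals or fasting every group can still leave the deprived mice in greater deficit, so keep weighing. Retest mifepristone under those conditions, as fasting itself raises corticosterone and may account for the part it blocked.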